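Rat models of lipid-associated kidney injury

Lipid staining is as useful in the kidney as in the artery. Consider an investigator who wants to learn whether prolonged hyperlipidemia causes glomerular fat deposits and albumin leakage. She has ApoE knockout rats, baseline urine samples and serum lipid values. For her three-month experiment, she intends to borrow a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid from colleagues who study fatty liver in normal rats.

Whatever organ is under study, a diet must be survivable in the genotype that receives it. Normal rats live on this mixture for months, yet it can kill every ApoE knockout within two weeks. The deaths are sudden and appear to result from pulmonary edema.

The investigator should first consider chow, on which knockouts are already hypercholesterolemic. If that is insufficient, she should pilot a gentler diet in a few knockouts for at least four weeks. This involves inspecting breathing and activity at least twice daily and measuring lipids at baseline, around day five and weekly. She should stop the diet if lipids continue to climb sharply and euthanize animals whose breathing is labored. Casualties need prompt examination of the lungs, right ventricle, aorta and kidneys, with Oil Red O on frozen sections. Edema or emboli make the diet unacceptable.

The evidence is narrow and laboratories report differing outcomes, so each colony needs this check. The main experiment should retain chow controls and close observation, since deaths may still come later.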